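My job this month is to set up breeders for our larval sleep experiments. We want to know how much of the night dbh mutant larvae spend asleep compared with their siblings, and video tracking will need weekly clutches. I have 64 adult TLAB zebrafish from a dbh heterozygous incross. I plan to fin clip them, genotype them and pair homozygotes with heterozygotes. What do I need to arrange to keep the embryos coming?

Everything depends on my breeders surviving the clip. I expect about 16 homozygotes, and such adults often die after our routine 0.16 mg/ml tricaine but survive 0.08 mg/ml. That rests on informal experience with one allele on TLAB, but replacing these fish would take months.

I'll therefore make the bath at 0.08 mg/ml for the whole tank and work quickly and gently. I can't assume that this will put the siblings under, so I'll test each fish for a response before I cut. I'll note depth, time in the bath, recovery and any death, and match those notes to genotypes afterward. Light anesthesia or losses concentrated in homozygotes will mean stopping to talk to our vet. Otherwise I'll keep the dose.

Mating needs watching too, because homozygotes anecdotally sometimes die during or soon after it. I'll log those deaths by genotype. If homozygotes fare worse, I'll try getting larvae from heterozygous pairs, keeping spares and minimizing handling for any essential homozygote crosses, though those measures are unproven. For now, I'll clip at the half dose and save the heterozygotes too.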